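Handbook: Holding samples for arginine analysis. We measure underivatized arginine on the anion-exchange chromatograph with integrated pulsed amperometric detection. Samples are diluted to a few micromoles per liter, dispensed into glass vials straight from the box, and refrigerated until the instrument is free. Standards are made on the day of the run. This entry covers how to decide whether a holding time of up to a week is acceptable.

Each reading combines barely retained arginine with a co-eluting signal from unwashed glass. That signal grows during storage, so fresh standards cannot cancel it.

1. Inject water from your vials, fresh and after a week, because checking only for adsorptive loss overlooks added signal.
2. Express the peak as apparent arginine, b. Expect roughly 0.5 µmol/L fresh and 2–3 stored, although evidence is limited and your vials may differ.
3. Require in-vial concentrations above 20b, which keeps bias below 5%.
4. Prefer polypropylene for samples, standards, and blanks, because it avoids this peak.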